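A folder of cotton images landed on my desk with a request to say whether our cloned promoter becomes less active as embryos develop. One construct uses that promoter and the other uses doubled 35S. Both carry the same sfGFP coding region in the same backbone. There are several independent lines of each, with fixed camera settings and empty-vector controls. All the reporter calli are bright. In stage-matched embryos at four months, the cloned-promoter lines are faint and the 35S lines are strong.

The usual approach is to read fluorescence as promoter activity, and its weakness is that the reporter variant can itself account for a loss of signal. In cotton, G3GFP looks as good as sfGFP or Clover in callus and then turns pale in somatic embryos, even under the same promoter. Had these constructs carried different green proteins, I would have needed to validate each after differentiation before interpreting anything.

Both carry the same sfGFP, however, and the 35S lines show that it is readily visible in these embryos. A difference between variants cannot explain the images, so the ordinary reading applies.

I will subtract the matching empty-vector background, average within each independent line and compare the cloned promoter with 35S at each stage. Agreement among lines makes a single unlucky insertion an unlikely explanation. I will report that the cloned fragment drives lower expression in embryos than in callus, relative to 35S, and show the spread among lines. No additional reporter comparison is needed.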